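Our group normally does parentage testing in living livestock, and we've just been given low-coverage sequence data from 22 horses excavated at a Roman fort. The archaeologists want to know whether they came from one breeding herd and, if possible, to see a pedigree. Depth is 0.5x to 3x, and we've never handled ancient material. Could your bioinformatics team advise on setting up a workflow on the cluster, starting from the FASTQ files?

We'd use nf-core/eager for read processing, followed by kinship tools built for low coverage. Your usual genotype calls and exclusion tests won't work, because missed heterozygotes and DNA damage create false exclusions. First ask the lab whether the libraries were UDG treated and single or double stranded.

1. Run eager under Apptainer with a pinned version, trying two samples first. Allow roughly 8 to 16 cores and 32 GB per mapping job.
2. Trim adapters, merge pairs and keep reads of at least 30 bp. Map to EquCab3.0 plus Y sequence with bwa aln (-l 1024 -n 0.01 -o 2), remove duplicates per library and require mapping quality 25.
3. Check damage with mapDamage, contamination from mitochondrial mismatches, and sex from X depth. Run Zonkey too, because mules are common at Roman military sites and would distort everything downstream.
4. Trim two bases from each read end for half-UDG libraries, or use only transversions for untreated ones. In ANGSD, generate genotype likelihoods and pseudohaploid calls at known autosomal horse SNPs with MAF above 5%.
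5. Estimate kinship with NgsRelate and READv2, merging any samples from the same animal. Both can underestimate kinship if the baseline comes from a related herd, so compare against published Roman or Iron Age horses processed identically.
6. Assess the herd question by comparing relatedness and outgroup f3 within the fort against those same horses, with a projected PCA to spot outsiders.
7. Build families by hand from confident pairs, using sex, mitochondria and dating. The horse Y varies too little to help much. Genome-wide estimates can occasionally make parent and foal look like full siblings, so plot windowed mismatch rates along the chromosomes before assigning generations. Parent and foal stay near 75% of the unrelated rate, while siblings also have long stretches at 50% and 100%. Inbreeding or sparse data can blur this, so leave unclear pairs as first degree.

Expect reliable first-degree and reasonable second-degree links, giving pedigree fragments at best. Paternal half-siblings will be hard to distinguish from other second-degree pairs. For more distant links, try GLIMPSE imputation with a large horse panel.

Finding no relatives wouldn't exclude one source if the burials span many decades, so ask for the phasing. Strontium isotopes in tooth enamel can independently test whether the horses grew up in different places.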